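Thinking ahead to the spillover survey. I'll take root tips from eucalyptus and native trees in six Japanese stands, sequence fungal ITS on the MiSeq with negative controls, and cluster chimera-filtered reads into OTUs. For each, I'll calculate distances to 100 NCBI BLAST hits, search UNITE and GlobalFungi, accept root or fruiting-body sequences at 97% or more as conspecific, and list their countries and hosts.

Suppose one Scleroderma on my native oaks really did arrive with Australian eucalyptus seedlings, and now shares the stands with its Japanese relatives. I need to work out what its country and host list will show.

Your list will describe where close matches to the OTU's representative sequence have been collected, so the main question is whether 97% separates the newcomer from its Japanese relatives. If it didn't, native records from oaks and pines would join the list and make the fungus look cosmopolitan. That requires a relative within about 3%, roughly six to ten differences over a typical MiSeq ITS amplicon. This happens within species complexes, but Scleroderma ITS is quite variable, and long-separated Australian and Japanese lineages will probably differ by more. Sharing a stand does not make their sequences converge. A quick tree of the hits and your unclustered variants would reveal an exception.

Uneven database coverage could also obscure the origin, since plantations abroad may be better sampled than Australian forests and many records lack hosts. However, eucalypt-associated Scleroderma fruit conspicuously and are commonly collected, and searching UNITE and GlobalFungi offsets the 100-hit limit. This is more likely to alter the proportions than erase the association.

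Expect Australia, probably alongside countries where eucalypts are planted, such as Brazil, China, Portugal or New Zealand. Named hosts should be mainly Eucalyptus and related Myrtaceae, with many blanks and perhaps occasional other trees reflecting spillover elsewhere. Japan may be scarce or absent apart from your own samples, while the native relatives should form separate OTUs with largely East Asian or northern temperate records on Fagaceae and Pinaceae. That contrast, together with your detection on oak roots, would support co-introduction followed by spillover.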